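To date a species' spread, geneticists fit a curve to the differences between DNA sequences. The standard curve permits one expansion. Where the data hold two peaks, it settles on the dominant one, often passing its test with a misleading date. Any fit can hide a false stipulation in the numbers it estimates.

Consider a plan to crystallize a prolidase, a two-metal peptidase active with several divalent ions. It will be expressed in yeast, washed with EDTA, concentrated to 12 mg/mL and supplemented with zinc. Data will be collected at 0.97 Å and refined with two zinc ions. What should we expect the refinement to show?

Here the stipulation is the element, corresponding to the single expansion, and occupancy corresponds to the date. Expect a tidy refinement whether or not zinc is there. A somewhat lighter metal would simply appear as incompletely bound zinc, with manganese giving about 0.8 occupancy.

An M17 aminopeptidase made in E. coli can hold manganese at both sites despite EDTA and zinc-only crystallization, with strong anomalous peaks near 1 Å. For a prolidase from yeast, this is only a suspicion, and it should be settled before final refinement. Back-soak a crystal and identify its metals by X-ray fluorescence. Then collect from it at 0.97 and 1.305 Å, flanking the zinc edge. Zinc peaks should nearly vanish at the longer wavelength. If they strengthen instead, use the spectrum to distinguish manganese from iron, cobalt, nickel or copper, and refine that element.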